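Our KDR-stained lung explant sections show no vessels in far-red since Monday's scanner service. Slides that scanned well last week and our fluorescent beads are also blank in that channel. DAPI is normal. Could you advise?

This is almost certainly a scanner fault, most likely a far-red setting or filter position changed during the service. Blank beads and previously good slides point away from your KDR staining, while normal DAPI shows that the shared optics and focusing work. There is no need to restain.

Start by comparing the current profile with the metadata from one of last week's scans. Check the excitation line and power, filter, exposure and display range, since a service can reset profiles or reassign filter positions. For Alexa Fluor 647 or Cy5, expect excitation around 630 to 650 nm and emission around 660 to 720 nm. Restore anything that differs and restart the scanner and software.

If the settings match, view the beads live, focus in DAPI or brightfield, then switch to far-red with autoscaling and an exposure of about one second. If the design lets you see safely, look for red light at the slide, without opening interlocks or looking into the beam. No light suggests a disabled or unplugged source, a closed shutter or a blocked excitation path. Red light without an image suggests a wrong or badly seated emission filter or dichroic, while another colour suggests swapped filter positions. If green and orange are also blank, suspect a connection or controller shared by those channels.

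Unless restoring the settings fixes it, ask the engineer to return under Monday's job, and send bead images from before and after if you have them. Have them demonstrate far-red signal before leaving, and recheck flat-field correction and channel alignment.

Meanwhile, keep the slides dark at 4°C, where they should usually last a few weeks in antifade. For urgent results, use another microscope with a Cy5 channel and image controls and treated samples together. After the repair, rescan one of last week's slides at its original settings, because brightness may have shifted enough to affect your vessel thresholds.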